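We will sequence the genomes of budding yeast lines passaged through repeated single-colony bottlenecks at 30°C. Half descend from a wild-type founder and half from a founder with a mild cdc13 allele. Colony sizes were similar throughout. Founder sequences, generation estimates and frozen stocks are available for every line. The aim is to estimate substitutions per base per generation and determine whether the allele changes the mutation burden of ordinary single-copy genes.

The primary analysis will stratify substitutions by distance to the nearest telomere. A genome-wide average would dilute a local increase, and treating only the last few kilobases as vulnerable would misclassify many genes. Full-sized colonies can conceal occasional cells in which resection leaves over 70 kb of highly mutable single-stranded DNA.

We will use bins of 0–40, 40–60, 60–90 and more than 90 kb. Within each, the rate will be the substitution count divided by the product of callable bases and generations, summed over lines. Mutant-to-wild-type ratios will carry 95% confidence intervals.

For power calculations, we will assume about a fourfold rise around 50 kb, twofold around 70 kb and none in the innermost bin. Bins with too few events will be reported as inconclusive. Because this expectation derives from a single allele and chromosome arm, we will also examine arms separately where counts permit.

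We will score Ddc1 foci in the founders at 30°C to check for uncapping. Any gradient will be interpreted as the reach of resection in surviving lineages, since it cannot give typical tract length.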